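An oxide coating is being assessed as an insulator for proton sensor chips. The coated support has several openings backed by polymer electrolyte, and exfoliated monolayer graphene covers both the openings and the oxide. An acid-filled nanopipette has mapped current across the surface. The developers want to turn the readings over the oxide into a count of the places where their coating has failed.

Steady proton current requires a continuous path to the electrolyte, but that path need not pierce the oxide. Crossing graphene and travelling onward are steps in series, so roughly I = V/(R_crossing + R_onward). Flat contact with sound oxide makes R_onward enormous. A wrinkle reaching any opening could lower it, probably through trapped water. Current alone therefore cannot prove failure.

Overlay currents on atomic force micrographs taken after polymer application, including neighbouring openings. Separate activity along connected wrinkles, and investigate the remainder as possible failures. This route has limited evidence, from monolayer boron nitride only, so the overlay must test it for graphene.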